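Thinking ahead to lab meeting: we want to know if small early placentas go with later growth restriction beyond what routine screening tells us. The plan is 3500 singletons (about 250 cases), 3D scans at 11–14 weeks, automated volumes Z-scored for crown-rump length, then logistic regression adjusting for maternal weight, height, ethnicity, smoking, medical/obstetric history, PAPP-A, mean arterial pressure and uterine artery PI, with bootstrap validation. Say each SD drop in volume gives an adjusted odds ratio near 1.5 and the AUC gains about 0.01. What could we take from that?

Let's follow a placenta from scan to model. The gel only couples the sound, while probe pressure and bladder filling change placental shape much more than volume. A contraction can pass for placenta, and a narrow sweep can clip an edge. To manufacture our result, those errors would have to track later growth restriction even after adjustment, including for maternal size. Mostly they will add noise and pull the odds ratio towards one.

Next comes the Z-score, which removes gestational age but also some early fetal smallness, since crown-rump length reflects both. That may cost us a little signal, but growth differences are small at this stage, and screening already knows the crown-rump length.

Then we put volume beside PAPP-A, uterine artery PI and maternal size. Could they overlap so much that its coefficient becomes unstable? We would need them to explain around 80% of its variance. With individual correlations of roughly 0.2 to 0.5, something like 20 to 35% is more plausible, which widens the standard error by only about 10 to 25%. With 250 cases, we would expect an interval of roughly 1.3 to 1.75, and the bootstrap will show whether the coefficient holds steady.

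Our two numbers also fit together. An odds ratio of 1.5 per SD shifts the case and non-case distributions only modestly, so adding it to a model that already discriminates reasonably well should barely move the AUC.

So we can tell the lab that small early placentas are associated with later growth restriction beyond the screening variables we included, with about 50% higher odds per SD drop, but add little to overall discrimination. We should show the optimism-corrected AUC gain with its interval, and detection at a fixed false-positive rate. A gain of 0.01 alone would not justify adding 3D scans to routine screening.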